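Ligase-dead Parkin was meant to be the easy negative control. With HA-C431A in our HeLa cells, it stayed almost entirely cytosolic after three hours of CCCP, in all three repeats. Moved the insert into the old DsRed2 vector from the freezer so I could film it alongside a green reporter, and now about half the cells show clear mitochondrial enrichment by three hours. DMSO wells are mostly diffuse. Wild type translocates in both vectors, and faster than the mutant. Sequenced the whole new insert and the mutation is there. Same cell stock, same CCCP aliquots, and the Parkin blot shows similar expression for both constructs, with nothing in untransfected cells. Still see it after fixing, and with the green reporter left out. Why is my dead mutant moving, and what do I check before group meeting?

The likeliest cause is DsRed2, which is a tetramer. C431A still binds the phospho-ubiquitin that PINK1 makes, but can't add ubiquitin to amplify the signal, so it normally recruits poorly. A self-associating tag, even a dimer such as GST, can restore visible recruitment without any ligase activity, probably because each bound Parkin brings its partners along and together they grip that sparse signal better. Less likely, the bulky tag loosens Parkin's autoinhibition and favours binding.

1. Before group meeting, blot for Mfn1 or Mfn2 after three hours of 10 µM CCCP, comparing both mutants, wild type and untransfected cells. Only wild type should give strong ubiquitination and loss, which would confirm that your mutant is still dead.
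2. Run DsRed2 alone alongside, with a TOM20 stain. It should stay diffuse, ruling out the fluorophore itself collecting on mitochondria.
3. Move both wild type and C431A into monomeric mCherry or mScarlet-I, keeping the linker and tag position. This is the deciding test and the probable fix. If the mutant goes diffuse again, blame oligomerisation.
4. If it still moves, add A320R or H302A to disrupt phospho-ubiquitin binding, or knock down PINK1. Either approach should suppress recruitment, even with DsRed2, and the double mutant would be a better localisation control for filming.

For the meeting, show it as probable tag-driven recruitment, which doesn't imply restored mitophagy, and keep HA-C431A as the negative control. Hold off quoting kinetics from DsRed2 wild type, since the tag may be helping that too.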